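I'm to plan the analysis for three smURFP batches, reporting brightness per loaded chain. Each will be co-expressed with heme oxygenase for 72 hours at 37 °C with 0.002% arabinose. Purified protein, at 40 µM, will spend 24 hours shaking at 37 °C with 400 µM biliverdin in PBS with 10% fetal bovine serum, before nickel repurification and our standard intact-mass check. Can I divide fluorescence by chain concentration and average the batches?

Serum could inflate the protein reading, but the second nickel step removes it. More important is that I'm counting everything made as finished product, which can fail when an early step is driven too hard. In microbes converting acid to alcohol, a faster first enzyme can give less product, possibly because a harmful intermediate piles up.

The equivalent here would be strong induction. At 0.02% arabinose only about a fifth of chains carry biliverdin, probably because synthesis outpaces supply, and I'd badly underestimate brightness.

But these cultures get tenfold less, which loads most chains, and then an incubation that takes such material to near saturation. Both sites of the dimer fill, so no factor of two is needed. I'll divide fluorescence by chain concentration and report the mean and standard deviation of the three batches.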